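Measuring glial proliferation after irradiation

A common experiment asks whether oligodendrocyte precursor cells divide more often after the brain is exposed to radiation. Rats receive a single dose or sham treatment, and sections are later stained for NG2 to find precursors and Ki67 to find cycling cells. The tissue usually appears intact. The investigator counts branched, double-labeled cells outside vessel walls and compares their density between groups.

These criteria also admit dividing microglia, which can display NG2 and remain branched in unlesioned tissue. Their numbers rise roughly eightfold a week after 10 Gy in young adult rats, tending to inflate the apparent precursor response. Always include Iba1 in the same stain, in both groups. Examine each Ki67+ nucleus in confocal steps of about 0.5 µm, requiring marker labeling around it. Assign Iba1+ cells to microglia or macrophages regardless of NG2, and reserve "presumptive precursor" for nonvascular NG2+/Iba1− cells. The extent of overlap is uncertain and must be measured in each experiment.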